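Someone studying protein traffic would naturally assume that bafilomycin, by stopping lysosomal digestion, leaves a doomed protein sitting in lysosomes. Yet long treatment can leave a poorly retained Golgi protein, normally bound for lysosomes, in the Golgi instead. The same acid pump works there, and inhibiting it probably stalls departure.

What I take from this is that a blocker given time to act elsewhere can help create the picture it was meant to reveal.

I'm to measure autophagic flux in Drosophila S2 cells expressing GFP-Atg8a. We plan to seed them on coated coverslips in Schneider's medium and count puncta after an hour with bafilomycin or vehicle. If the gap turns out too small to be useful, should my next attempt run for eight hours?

Eight hours would give my drug time to disturb other compartments too. The Golgi case loses signal from lysosomes, whereas I could gain it from aggregates or other labelled membranes, and mistake that for better detection of flux. For fly cells, that's just a suspicion.

The Golgi problem can be sidestepped by isolating untreated lysosomes, but my assay needs the drug. So I'll obtain an Atg1 knockout with the same reporter; a partial knockdown won't do. I'll compare drug and vehicle in both lines at one, two, four and eight hours. I can lengthen treatment until lysosomes are impaired and wild-type counts reliably rise, but must stop before the knockout reacts, however incomplete the inhibition. If it reacts first, I'll change the dose or inhibitor.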